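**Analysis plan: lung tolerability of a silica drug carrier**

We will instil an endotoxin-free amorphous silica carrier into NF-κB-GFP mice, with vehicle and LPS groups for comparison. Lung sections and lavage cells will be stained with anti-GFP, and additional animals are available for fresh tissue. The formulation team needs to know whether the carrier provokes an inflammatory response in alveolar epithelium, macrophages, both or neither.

Staining arises when NF-κB drives enough GFP production for an antibody to reveal it, so it is an indirect measure of inflammation. With some sterile particles, reporter lungs can remain unstained after an exposure that induces epithelial chemokines, even though LPS stains well. We will therefore take the precaution of clearing no cell type on staining alone.

**Animal-level measurements.** A time course will set the harvest. Every stained mouse, controls included, will supply a lavage neutrophil count and a spare lobe for Cxcl1 and Cxcl5.

**Decision rules.** Unstained LPS tissue will trigger troubleshooting of the stain. No rise in any carrier readout will prompt a review of delivery, dose and timing. Carrier staining above vehicle will be analysed alongside qPCR. Inflammation without staining, or missing inflammation data, will make population qPCR the deciding measurement.

**Cell preparation.** Lavaged, perfused lungs will receive 1.5 ml dispase and 300 µl of 1% low-melting agarose. After 45 minutes at room temperature, they will be minced and filtered at 100, 20 and 10 µm. Panning on anti-CD45 and anti-CD16/32 dishes (30 minutes, 37 °C) will deplete leukocytes, and 25 minutes of adherence will deplete fibroblasts. Pro-surfactant protein C staining will establish the purity of the remaining type II cells. Macrophage results will come only from lavage cells retained after two hours of adherence and two rinses.

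**Calculation.** Cxcl1, Cxcl5, Tnf and Il1b will each be expressed as ΔCt by subtracting the average Ct of Actb and Hprt. Fold change will be 2^(−ΔΔCt), using carrier minus vehicle ΔCt in the matching population.

**Reporting.** A negative call will require a working qPCR positive control, such as 0.1 µg of instilled LPS for macrophages. Any population with induced transcripts will be reported as responding to the carrier, regardless of its GFP score.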